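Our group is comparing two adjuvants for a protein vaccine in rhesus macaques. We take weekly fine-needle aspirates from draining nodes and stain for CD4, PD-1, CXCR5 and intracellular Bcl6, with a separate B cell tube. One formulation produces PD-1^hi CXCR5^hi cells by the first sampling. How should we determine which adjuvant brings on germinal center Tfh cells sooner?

Date the onset from the first sample that has both germinal centers (GCs) and high-gate Bcl6 clearly above that of intermediate PD-1+ CXCR5+ cells. In mouse influenza, the high gate fills before GCs exist, with cells holding only intermediate Bcl6. The level in that gate becomes far higher as GCs mature. Ranking by gate frequency could therefore reward an adjuvant merely for brisk priming.

Keep your CXCR5-negative, intermediate and high boundaries constant across visits, restricting to antigen-specific cells where possible. Use Bcl6 mean fluorescence intensity, since a positive cutoff lumps the stages together. For each aspirate, work out (high − naive) / (intermediate − naive) and show the underlying intensities too. A value around 1 suggests the earlier stage, while one well above 1 supports maturation.

Plot this beside GC B cell frequency, and confirm GCs in a biopsy if you can, using macaque-appropriate markers such as Bcl6 and Ki-67 in IgD-negative areas.

Even the mouse findings are not uniform across labs, and your schedule may differ. Verify the pattern in a few animals before making it your endpoint.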